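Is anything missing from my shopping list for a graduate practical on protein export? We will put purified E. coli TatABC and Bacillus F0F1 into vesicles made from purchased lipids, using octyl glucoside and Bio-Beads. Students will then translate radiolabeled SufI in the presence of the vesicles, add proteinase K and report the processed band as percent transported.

Yes, you need MPIase, a glycolipid purified from E. coli. Those proteins and purchased lipids alone will transport next to nothing. Incorporate it with dioleoylglycerol into separate liposomes, then merge these with your proteoliposomes through three freeze–thaw–sonication cycles. Each additive should finish near 5% of total phospholipid. Change the worksheet too: students should report all protected SufI divided by input, as the signal peptide often remains on in this system. Only one laboratory's work supports the recipe, so rehearse it before class alongside a batch lacking MPIase.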